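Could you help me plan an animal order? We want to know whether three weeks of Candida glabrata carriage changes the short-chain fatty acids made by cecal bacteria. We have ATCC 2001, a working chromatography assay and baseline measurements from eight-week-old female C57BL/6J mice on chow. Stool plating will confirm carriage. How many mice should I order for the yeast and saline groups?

Order a few pilot cages first, because group size depends on how many mice stay colonized. Give plain water, since antibiotics would disturb your acid-producing bacteria. One gavage of 10⁸ cells can leave roughly 10³ CFU/g in the cecum at three weeks. That evidence comes from one facility; elsewhere, similar doses can clear within 2–6 days, for unknown reasons. Plate undiluted homogenates of serial stools and day-21 ceca, detecting 200 CFU/g or less. If most mice plateau and stay positive while saline controls remain negative, divide the carriers needed by the fraction positive to size your yeast group.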